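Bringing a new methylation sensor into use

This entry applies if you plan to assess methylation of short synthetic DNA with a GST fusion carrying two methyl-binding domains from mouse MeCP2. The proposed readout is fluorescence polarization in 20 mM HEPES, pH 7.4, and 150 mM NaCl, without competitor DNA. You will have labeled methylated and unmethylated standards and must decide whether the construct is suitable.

1. Set up both standards at 10–20 nM in 150, 300 and 400 mM NaCl. One buffer alone can mislead: GST with three MBD1 domains hardly distinguishes methylation at 150 mM in competitor-free polarization assays on short DNA, but does so well at 300–400 mM. Laboratories differ on that result, and it is not established for tandem MeCP2. If it carries over, the proposed buffer would fail a useful sensor.

2. Titrate protein from low nanomolar to several micromolar on one plate. A single concentration could miss the range where the standards differ.

3. Retain 150 mM if separation is good there. Otherwise choose the salt that gives the best separation while preserving a strong signal, since salt can also weaken the binding you want.

4. If nothing separates, verify the protein and probes, since either could be faulty. Then try less probe or another construct.

5. At a protein concentration giving a wide gap, read mixtures containing 0–100% methylated standard, because samples will fall between the extremes. Adopt the sensor when this calibration is linear.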